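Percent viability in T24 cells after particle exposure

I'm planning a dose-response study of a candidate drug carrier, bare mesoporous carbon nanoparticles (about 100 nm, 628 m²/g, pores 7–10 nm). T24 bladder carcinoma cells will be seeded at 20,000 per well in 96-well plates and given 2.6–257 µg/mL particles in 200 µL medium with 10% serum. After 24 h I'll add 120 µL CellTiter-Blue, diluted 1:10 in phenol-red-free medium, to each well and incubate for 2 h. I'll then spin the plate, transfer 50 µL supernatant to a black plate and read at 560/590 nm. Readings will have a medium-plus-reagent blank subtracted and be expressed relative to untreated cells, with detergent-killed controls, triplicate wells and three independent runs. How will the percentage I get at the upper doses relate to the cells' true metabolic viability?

My signal starts as resazurin, which must reach the cells, be reduced to resorufin, return to the medium and stay dissolved until I transfer it. Both molecules are small, flat aromatics, and bare porous carbon is an excellent sorbent for such dyes. Resazurin bound to it is less available to cells, while bound resorufin is quenched and left behind in the pellet.

Is there enough carbon to matter? The top dose puts about 51 µg in each well, offering roughly 320 cm² of surface. I estimate that the reagent supplies only one or a few micrograms of dye, of which just part becomes resorufin. Even a modest capacity of 50 mg/g would hold about 2.5 µg. Serum proteins will occupy some of the surface during the first 24 h, but small dyes can still reach much of the pore space. Removing the medium first would only partly help, because settled and cell-bound particles remain.

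Could the particles also distort the optical reading? Suspended carbon absorbs both excitation and emission light, but spinning and transferring should reduce this, provided the particles actually pellet. That step cannot recover adsorbed dye. Neither the blank, the untreated cells nor the detergent control contains carbon, so all will look fine.

I therefore expect the upper doses to read substantially below true metabolic viability, giving a reproducible, dose-dependent apparent toxicity even if the cells are healthy. The exact shortfall needs measuring. I would incubate each particle dose in serum medium for 24 h without cells, add resorufin at the level untreated cells produce, and then wait 2 h, spin and read against a carbon-free sample. Because that misses substrate depletion, I would use it to diagnose the loss rather than correct it, and base the viability curve on cell counts or colony formation, supported by an ATP assay checked for spike recovery.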